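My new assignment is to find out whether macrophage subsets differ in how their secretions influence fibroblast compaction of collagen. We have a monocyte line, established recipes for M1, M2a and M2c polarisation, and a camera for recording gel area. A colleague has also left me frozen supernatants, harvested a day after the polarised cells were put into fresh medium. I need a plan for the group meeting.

A supernatant contains what cells have released since their last medium change, plus whatever we added. First-day medium therefore holds both the polarising agents and the early M1 burst of TNF-α, IL-1β and IL-18. My inherited tubes probably hold little of either, so they could make different subsets look identical. I cannot simply switch to first-day medium, because LPS/IFN-γ alters compaction too. I need to recreate the early secretions without the agents.

1. I will harvest after 24 hours of polarisation, centrifuge and store at −80°C, then refeed without agents and harvest at 48 hours.
2. For at least three independent batches, I will assay both harvests for TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. IL-6 is worth considering, particularly if we move to primary cells.
3. If the distinguishing cytokines last, late medium may do. Otherwise, I will make each subset a recombinant cocktail in fresh medium at its mean early concentrations, with no agents.
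4. I will incubate each set of agents in cell-free medium for 24 hours to mimic their decay.
5. Set gels will receive plain medium, early medium, agents, cocktail, or cocktail plus agents.
6. I will match serum within comparisons and try cocktails at 2.5% and 10%, favouring 2.5% because extra serum drives compaction and may hide effects.
7. I will photograph at 24, 48 and 72 hours and calculate percentage compaction as 100 × (1 − area/initial area).

Everything rests on whether cocktail plus agents behaves like early medium. Agreement lets me compare the cocktails alone, while disagreement suggests missing factors or wrong active doses. Early medium versus agents tells me whether carryover could explain the activity.

The evidence for this approach is narrow, so my own timing measurements matter. My claims will also exclude vesicles, lipids, unmeasured proteins and two-way signalling.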